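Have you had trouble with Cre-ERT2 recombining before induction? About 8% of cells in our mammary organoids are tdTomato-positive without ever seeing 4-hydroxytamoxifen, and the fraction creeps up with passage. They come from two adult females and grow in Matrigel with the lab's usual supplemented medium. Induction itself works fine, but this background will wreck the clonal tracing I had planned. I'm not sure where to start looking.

Ligand-independent recombination is a well-known problem with Cre-ERT2 and is my best bet, especially with a sensitive reporter such as Ai9 or Ai14. Because labeling is permanent, even a slow leak accumulates. I'd consider these causes in order.

1. Cre-ERT2 is leaking in culture, which gets worse with high expression. Use early passages and a single copy of the driver.
2. Cells recombined in the mice and are now expanding. Check fresh or archived uninduced tissue, and screen future donors.
3. Trace 4-hydroxytamoxifen is getting in. Use fresh medium and separate plates for uninduced cultures. Phenol red and ordinary estrogen levels are unlikely culprits because ERT2 responds poorly to them.

The quickest test is to sort tdTomato-negative cells, keeping the donors separate, and grow them in current versus freshly prepared medium. Run flow at days 3, 7 and 14. New positives in both indicate leak, positives only in the current medium implicate that batch, and staying negative points to earlier recombination.

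You may still be able to trace by sorting negatives, inducing within a few days, and imaging the same organoids before and after. Include a vehicle control and aim for induced labeling at least tenfold above background. If that isn't achievable at clonal density, switch to a less sensitive reporter such as Confetti or mTmG, or use lentiviral barcoding.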